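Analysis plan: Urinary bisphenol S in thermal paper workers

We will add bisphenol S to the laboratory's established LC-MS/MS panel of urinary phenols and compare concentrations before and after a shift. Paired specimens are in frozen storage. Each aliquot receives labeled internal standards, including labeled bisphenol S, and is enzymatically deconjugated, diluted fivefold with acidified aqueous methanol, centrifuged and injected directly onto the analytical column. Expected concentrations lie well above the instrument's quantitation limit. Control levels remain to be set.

A new phenolic analyte calls for a sorbent comparison when preparation includes solid-phase extraction, because Oasis HLB with an acidic wash and ethyl acetate elution can lose some such compounds almost completely. These specimens are diluted and injected without contacting an extraction sorbent. That loss cannot arise, and the usual validation for an added analyte will be followed.

Controls will be prepared in pooled urine at about three times the lower quantitation limit, at midrange and near the top of the calibration, allowing for any bisphenol S already in the pool. Accuracy and precision will be assessed in replicate on separate days. Procedural blanks will accompany each batch, and a conjugated standard will confirm deconjugation.

Ion suppression can still occur, so the labeled standard's area in dilute and concentrated urines will be compared with its area in solvent. Specimens will be quantified from the ratio of analyte to internal standard and adjusted for specific gravity. The shift effect will be estimated from paired log concentrations and reported as a geometric mean ratio with a 95% confidence interval.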